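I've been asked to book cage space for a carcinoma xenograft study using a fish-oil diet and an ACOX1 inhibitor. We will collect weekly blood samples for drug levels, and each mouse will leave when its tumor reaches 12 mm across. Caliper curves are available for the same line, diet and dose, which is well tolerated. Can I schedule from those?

Early losses to toxicity would upset the booking, but this dose is tolerated. What gives me pause is relying on the bulk of something with several ingredients. A total overstates any one contributor, as when gentamicin precipitates Congo red and the missing dye is all credited to binding by bacterial polysaccharide.

With this diet and inhibitor, cancer cells can dwindle while tumors stay large, apparently because fluid and dead tissue fill the space. To judge efficacy, I would need viable, keratin-positive cells scored across whole sections.

But I only need to know when cages come free. A tumor reaching 12 mm ends that mouse's stay whatever is inside it, so diameter is exactly the quantity to forecast. I'll book from the caliper curves, with the usual allowance for slow growers.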